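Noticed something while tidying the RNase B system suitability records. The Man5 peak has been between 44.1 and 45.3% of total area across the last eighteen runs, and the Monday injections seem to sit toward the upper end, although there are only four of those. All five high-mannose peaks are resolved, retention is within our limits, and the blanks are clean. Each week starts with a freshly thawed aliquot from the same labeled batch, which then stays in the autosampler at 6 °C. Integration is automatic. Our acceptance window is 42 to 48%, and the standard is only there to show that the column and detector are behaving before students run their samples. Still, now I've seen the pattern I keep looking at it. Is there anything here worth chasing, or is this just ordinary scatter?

This looks like ordinary scatter, and I wouldn't chase it. A total spread of 1.2 percentage points over eighteen runs is good repeatability, and every result sits comfortably inside your window. Four points can easily land toward one end by chance, especially when you spot the pattern after the fact.

Monday is also your freshly thawed aliquot, so a tiny real difference from the rest of the week is possible, but it wouldn't change any decision. Resolution, retention and blanks all say the column and detector are behaving.

Keep the routine as it is. If it helps you stop looking, plot Man5 on a running chart and revisit it only if you see a sustained drift toward either limit, a sudden step, or worsening resolution. The students can carry on.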